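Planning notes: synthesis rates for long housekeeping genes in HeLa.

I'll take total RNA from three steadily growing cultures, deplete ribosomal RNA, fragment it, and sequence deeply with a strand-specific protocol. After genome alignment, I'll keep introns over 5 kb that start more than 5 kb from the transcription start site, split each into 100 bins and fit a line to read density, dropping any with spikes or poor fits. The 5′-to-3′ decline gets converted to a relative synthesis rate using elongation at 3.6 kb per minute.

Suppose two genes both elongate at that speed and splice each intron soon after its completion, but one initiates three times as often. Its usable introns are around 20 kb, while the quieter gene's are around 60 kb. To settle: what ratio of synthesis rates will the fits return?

Each intronic position persists from its transcription until the intron is completed, spliced and degraded. Upstream positions wait longer, so density falls with a slope per kilobase proportional to initiation rate divided by elongation speed. Total RNA extraction and ribosomal depletion retain these nascent molecules.

Excised lariats could add their own gradient during exonuclease digestion. However, transcription takes about 5.6 minutes for 20 kb and 17 minutes for 60 kb, whereas debranched introns are generally cleared quickly. Intact lariats mainly add a flat offset. Partly digested molecules would have to persist for minutes to compete, which is unlikely to be typical.

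Physical length can also get lost at binning. The total decline scales with rate times length, and 3 × 20 equals 1 × 60, so both genes show the same density drop per bin. Applying a speed in kilobases per minute requires restoring the bin widths of 0.2 and 0.6 kb. The same decline then corresponds to 5.6 minutes of synthesis in one gene and 17 in the other.

The converted fits should return about 3:1 in favour of the more frequently initiating gene. Use per-base density against distance in kilobases, since slopes left in bin units would misleadingly give 1:1.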